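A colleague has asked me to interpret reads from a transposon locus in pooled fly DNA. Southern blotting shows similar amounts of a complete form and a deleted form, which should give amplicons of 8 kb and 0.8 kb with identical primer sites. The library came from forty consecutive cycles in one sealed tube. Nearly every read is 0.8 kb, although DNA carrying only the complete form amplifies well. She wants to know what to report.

This looks like ordinary preferential amplification of the short product. I would distrust a prediction of takeover if the PCR had been divided into ten-cycle rounds with bead cleanups and fresh mix, because compounded efficiency guesses exaggerate the bias there. Her tube stayed sealed for all forty cycles, so that exception does not apply. The blot establishes that the long form is present, and it amplifies when alone. I will report that the reads overrepresent the deletion, take proportions from the blot, and sequence the complete form separately.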